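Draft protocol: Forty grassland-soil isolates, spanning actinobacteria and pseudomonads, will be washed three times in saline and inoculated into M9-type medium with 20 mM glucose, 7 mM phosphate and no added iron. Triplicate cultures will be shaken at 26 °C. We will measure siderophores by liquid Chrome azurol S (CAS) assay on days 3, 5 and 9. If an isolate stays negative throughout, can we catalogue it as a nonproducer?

Comments: The draft draws a conclusion about many different organisms from one environment. A candidate far from its preferred conditions can give the same reading as one with no ability at all, however often it is measured.

Something similar affects energy sources for protein synthesis in yeast extract. Fructose-1,6-bisphosphate looks inferior in desalted extract but can win in crude extract, probably because desalting strips out molecules needed to use it.

Here the common environment is glucose with little phosphate, and the catalogue risks listing real producers as negative. Pseudomonas resinovorans can be CAS-negative on glucose yet strongly positive on succinate, while one Rhodococcus appears to do the reverse. Reduced phosphate can also leave little more than a third of the yield. A negative would therefore mean only "not detected in this medium". Amend the draft as follows.

1. Add parallel succinate cultures for every isolate, and 5 mM benzoate cultures where feasible.
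2. Try 70 mM phosphate on several isolates, and adopt it if titers rise.
3. Dilute full-phosphate supernatants and their blank fivefold in water, returning to low phosphate if weak signals vanish.
4. Check negatives on CAS agar. A halo, or poor growth in liquid, calls for another medium before rejection.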